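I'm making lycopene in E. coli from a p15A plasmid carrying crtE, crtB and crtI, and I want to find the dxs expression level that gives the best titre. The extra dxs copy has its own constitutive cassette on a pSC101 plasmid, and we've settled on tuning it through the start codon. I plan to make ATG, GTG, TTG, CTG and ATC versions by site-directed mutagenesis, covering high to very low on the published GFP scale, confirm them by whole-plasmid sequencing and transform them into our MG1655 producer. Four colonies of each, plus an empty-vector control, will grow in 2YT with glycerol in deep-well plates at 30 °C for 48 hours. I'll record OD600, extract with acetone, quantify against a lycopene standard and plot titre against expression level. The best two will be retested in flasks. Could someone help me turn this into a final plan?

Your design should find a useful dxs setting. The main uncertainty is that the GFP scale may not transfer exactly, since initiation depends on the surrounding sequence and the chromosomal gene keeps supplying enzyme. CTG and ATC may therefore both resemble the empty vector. They could also be much stronger than advertised, so it is worth asking what else rests on that borrowed scale. It chose your five candidates, and the best level could lie among the 59 it excluded. Principles alone would not tell you how unreliable that choice is. A small amount of experimental evidence indicates that the order can change from gene to gene, and that apparently dead codons sometimes express well.

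I would therefore randomise the dxs start to NNN in one mutagenesis reaction. Plate a few hundred producer transformants on both antibiotics and use redness to choose about ninety for deep wells, alongside ATG and empty-vector controls. Grow them for 48 hours at 30 °C, record OD600 and quantify the extracts. Sequencing the top producers will show whether your original five would have missed anything. Rebuild the best two to exclude stray mutations, compare them in flasks, and report titre by codon without assigning GFP values as Dxs levels.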